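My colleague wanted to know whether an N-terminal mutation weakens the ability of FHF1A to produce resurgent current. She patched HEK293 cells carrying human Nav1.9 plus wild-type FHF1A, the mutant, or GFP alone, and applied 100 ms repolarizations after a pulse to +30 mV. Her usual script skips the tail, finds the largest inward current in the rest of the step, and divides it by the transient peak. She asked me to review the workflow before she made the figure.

This script could make a completely inactive mutant look functional. Nav1.9 develops a lasting inward current over tens of milliseconds with no FHF present, and the search will select it whenever it exceeds the early signal. The resurgence that FHF1A produces is much quicker, reaching its height in around 2 ms.

She should superimpose normalized wild-type and GFP sweeps and identify the early hump. The search should then be confined, identically for all groups, to the stretch after GFP tails have mostly settled and before the gradual rise. Beginning at 4 ms is workable, though it sacrifices roughly 20% at −70 mV, and earlier is better where tails permit. The leak-subtracted peak in that stretch should be expressed as a percentage of the transient peak near −30 mV.

Subtracting the last few milliseconds would not repair the script. It would remove current that had barely begun during the hump and could make a partly active mutant look dead.

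I would also record 1 s steps to verify that only the late component endures, and give it a separate panel labeled as probable window current.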